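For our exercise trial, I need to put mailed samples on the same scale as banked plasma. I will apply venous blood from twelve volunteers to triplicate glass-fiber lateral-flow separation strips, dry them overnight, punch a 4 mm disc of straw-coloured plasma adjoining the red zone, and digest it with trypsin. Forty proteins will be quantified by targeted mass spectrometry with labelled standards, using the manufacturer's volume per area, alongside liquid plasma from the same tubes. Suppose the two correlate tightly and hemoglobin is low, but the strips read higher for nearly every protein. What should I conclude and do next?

A rise shared by nearly all forty proteins points to something they have in common, most simply the amount of plasma in the disc. Tight correlation shows that the strips preserve differences between samples, but says little about scale. Red cell leakage is a poor explanation, since hemoglobin is low and lysis would raise only selected proteins. Protein left stuck in the fibres would lower the readings.

The plasma does not necessarily stay where it first spreads. Water evaporates during wicking and overnight drying, and liquid drawn in to replace it brings more protein. The packed cells may also hold back plasma near their boundary. My disc could therefore contain the solids from more plasma than the manufacturer's average implies. I think this is the likeliest cause, although I cannot tell where the deposit peaks. Triplicates punched at the same position would all share the error.

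The labelled standards could also be responsible. If they adsorb to bare glass before the native peptides are released, the ratios would rise without any extra plasma. Better digestion on the fibres would do the same. I would expect both to vary more between peptides, but my present data cannot exclude them.

Normalising to albumin or total protein is tempting, yet exercise shifts plasma volume, and that correction would erase real haemoconcentration. A single fitted factor is also premature, because the boundary moves with haematocrit and applied volume.

My working conclusion is a proportional bias, probably in volume per disc, so I will not pool the two sample types yet. I will dry a measured volume of the matched plasma on precut blank discs and digest them whole, and separately assay consecutive punches along strips from low- and high-haematocrit volunteers. If the measured discs also read high, the correction belongs in the digestion and standards. If they match liquid plasma, I will use the most stable strip position and calibrate its effective volume against the paired plasma.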